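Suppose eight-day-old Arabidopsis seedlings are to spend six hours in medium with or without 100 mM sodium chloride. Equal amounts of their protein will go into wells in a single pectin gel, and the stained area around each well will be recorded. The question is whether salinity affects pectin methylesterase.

A halo depends on both the enzyme loaded and its surroundings. One shared gel equalises the surroundings, so it compares only extractable activity, which this treatment leaves similar.

It follows that you must also fix the extract and vary the gel. Run untreated extract with and without 100 mM added NaCl; salt strongly enlarges the halo.

Whether existing enzyme is likewise stimulated inside seedlings is unproven, so examine their pectin too. Dot-blot the water-soluble fraction with 2F4 antibody plus calcium, where treatment strengthens the de-esterification signal. Make both measurements before declaring salt ineffective.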